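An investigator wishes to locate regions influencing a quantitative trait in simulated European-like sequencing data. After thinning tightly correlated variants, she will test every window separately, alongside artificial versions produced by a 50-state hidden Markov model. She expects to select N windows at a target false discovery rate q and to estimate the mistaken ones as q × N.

**How do the selections arise, and does q × N follow?** Windows are chosen for outscoring their artificial versions, which are negative controls called knockoffs. The product is reasonable only if the target is met. In data like hers, this generator exceeds it for both common and rare variants, making the product too small.

**How can she learn the actual rate?** She takes a typical 200 kb region of her prepared genotypes and simulates a few hundred traits with known causal variants. For every run, she records the fraction of selected windows containing none, or zero if nothing is selected. She averages rare and common variant results separately. If nearly all runs are empty, she repeats with stronger effects.

**What should she do with the averages?** If both are at or below q within simulation error, she keeps the pipeline. Otherwise, one option is five sets of sequential regression knockoffs, which hold the target in this setting. Each variant is predicted from its neighbours and their existing knockoffs, and permuted residuals are added. She either adopts those and repeats the check, or reports the simulated rate in place of q.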